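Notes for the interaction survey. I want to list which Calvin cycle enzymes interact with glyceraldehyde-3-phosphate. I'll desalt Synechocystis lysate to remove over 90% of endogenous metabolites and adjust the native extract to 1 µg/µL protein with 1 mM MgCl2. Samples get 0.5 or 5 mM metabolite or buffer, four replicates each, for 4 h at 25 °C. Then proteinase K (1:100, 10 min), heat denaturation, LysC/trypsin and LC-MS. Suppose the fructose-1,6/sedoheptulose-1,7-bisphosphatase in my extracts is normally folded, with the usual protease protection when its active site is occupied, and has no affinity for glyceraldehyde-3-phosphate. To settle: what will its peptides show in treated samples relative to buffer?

Desalting leaves triose phosphate isomerase and aldolase in the extract, and together they can turn glyceraldehyde-3-phosphate into fructose-1,6-bisphosphate, the bisphosphatase's own substrate, without ATP or NADPH. Is 4 h long enough to matter? At 1 mg/mL protein, even a rough aldolase activity of 0.01 µmol/min/mg gives 10 µM per minute, or about 2 mM of capacity over the incubation. The bisphosphatase will hydrolyse some of this, but aldolase resupplies it while triose phosphate lasts, and the products, fructose-6-phosphate and phosphate, can also occupy the site. Buffer samples have almost nothing to convert, so the effect won't cancel.

I therefore expect protection despite the lack of affinity: more intact tryptic peptides spanning the protected region and fewer semi-tryptic fragments than in buffer, most clearly at 5 mM. It could look like a reproducible, dose-dependent glyceraldehyde-3-phosphate interaction and would be a false entry on my list.

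I'll cut the incubation to a few minutes, measure sugar phosphates at the time of proteolysis, and retest hits with purified enzyme, using fructose-1,6-bisphosphate as the positive control.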